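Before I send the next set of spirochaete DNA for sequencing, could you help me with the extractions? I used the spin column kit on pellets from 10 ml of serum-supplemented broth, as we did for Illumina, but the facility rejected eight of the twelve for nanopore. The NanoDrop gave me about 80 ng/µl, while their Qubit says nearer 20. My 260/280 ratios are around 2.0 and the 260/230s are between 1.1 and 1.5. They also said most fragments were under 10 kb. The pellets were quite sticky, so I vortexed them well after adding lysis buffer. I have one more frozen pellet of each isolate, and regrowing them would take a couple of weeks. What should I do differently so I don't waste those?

Switch to a gentle extraction with an RNase step. Vortexing and the column probably sheared the DNA, RNA probably explains much of the NanoDrop excess, and the low 260/230 suggests guanidine or medium carryover. Trial this on a spare pellet from an isolate that passed:

1. Resuspend it completely in 200 µl PBS before adding lysis buffer, which prevents sticky clumps. Skip washing, since thawed cells may already be leaking DNA.
2. Use a high molecular weight kit, such as Monarch HMW or MagAttract, adjusting the resuspension buffer and volume to suit. Digest with proteinase K at 56°C until clear, typically 30 to 60 minutes, and include RNase A.
3. After lysis, mix by inversion and use wide-bore tips.
4. Complete all washes, elute in about 100 µl, and leave overnight at 4°C to dissolve.
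5. Aim for Qubit and NanoDrop within about 1.5-fold, 260/230 near 2.0, and fragments mostly above 20 kb.

Without a kit, phenol-chloroform extraction and spooling also give long DNA.

Before thawing the rest, ask whether the rejected extracts could be rescued with RNase and a 0.5× AMPure cleanup. At 20 ng/µl you may have enough for ligation barcoding, and 5 to 10 kb reads often assemble a 3 Mb genome well. Start backup cultures now if time is tight.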